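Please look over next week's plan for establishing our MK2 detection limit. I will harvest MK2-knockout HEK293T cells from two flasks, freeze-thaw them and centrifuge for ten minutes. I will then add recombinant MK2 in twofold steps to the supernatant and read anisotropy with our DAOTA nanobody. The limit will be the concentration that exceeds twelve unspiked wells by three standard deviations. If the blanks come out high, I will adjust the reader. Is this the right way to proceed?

Adjusting the reader is the natural first response to high blanks, but in this lysate the background stays high after centrifugation and can be lowered during sample preparation. Your calculation would build that avoidable background into the limit.

Add an irrelevant DAOTA nanobody as a control. If it is equally high in plain buffer, examine the optics, plate and probe. If it is higher in lysate, adopt this whole preparation:

1. Suspend 1.5 × 10^7 cells in 300 µL PBS (pH 7.2, with 5 mM MgCl2, Triton X-100 and protease inhibitors) and freeze-thaw three times.
2. Incubate with UltraNuclease, 2 µL per 10^7 cells, at 37 °C for 1.5 hours.
3. Collect the supernatant after 20 minutes at 20,000 × g and 4 °C.

Carry iced and warmed enzyme-free portions of the same lysate alongside, as some benefit may come from incubation alone. Check that MK2 added beforehand is recovered. Expect lower blanks, even if they remain above buffer, and run your dilution series and twelve blanks in treated knockout lysate at the concentration your samples will have.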